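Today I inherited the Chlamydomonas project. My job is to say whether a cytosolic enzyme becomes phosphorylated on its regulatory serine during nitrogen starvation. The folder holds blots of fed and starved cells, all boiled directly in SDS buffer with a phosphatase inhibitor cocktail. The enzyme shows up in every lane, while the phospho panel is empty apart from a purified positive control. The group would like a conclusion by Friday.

What would I need before writing "not phosphorylated"? I would need to know that the signal survives our extraction. The purified control skipped that step. Neither the cocktail nor the total band settles it, because hot SDS lysis can erase a phospho signal despite both.

So I will freeze two pellets from a single starved culture. One gets boiled as usual. The other gets broken with glass beads in cold Triton buffer containing fluoride, EDTA and protease inhibitors. After adding loading buffer, I will leave half of that lysate unheated and give half five minutes at 95°C. Equal amounts go on one gel for both antibodies.

A band confined to the unheated lane means I drop the heating. A band in both bead lanes implicates something else about direct boiling. Either way, I will check that phosphatase treatment removes it. Three empty lanes call for spiking the control in before lysis.

I should keep an open mind, since the precedent is a single yeast site and most phosphoserines survive brief boiling.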